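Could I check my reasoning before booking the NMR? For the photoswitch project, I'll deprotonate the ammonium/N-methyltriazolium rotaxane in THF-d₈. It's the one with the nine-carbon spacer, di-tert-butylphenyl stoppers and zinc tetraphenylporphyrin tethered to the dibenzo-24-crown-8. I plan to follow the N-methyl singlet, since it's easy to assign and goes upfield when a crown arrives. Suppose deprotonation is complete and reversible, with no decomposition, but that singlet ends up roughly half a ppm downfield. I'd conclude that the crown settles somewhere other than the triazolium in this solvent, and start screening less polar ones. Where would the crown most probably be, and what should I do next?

Once the ammonium is neutralized, dibenzo-24-crown-8 loses its strong station, and triazolium is the best one remaining. THF is not polar enough to make me expect that attraction to fail, and a nine-carbon spacer offers little competition. Incomplete reaction and decomposition are excluded. The free amine might coordinate zinc and hold the crown nearby, but it is a fairly hindered ligand competing with neat THF, so that isn't my first choice.

The shift, however, is a difference between two states, and I have been assuming that the methyl starts in an ordinary environment. This crown carries a porphyrin, whose ring current is much stronger than that of its benzo groups. In the protonated rotaxane, the flexible spacer could let the cationic triazolium fold back over the porphyrin face while the crown stays on the ammonium. The methyl would then already be strongly shielded. After deprotonation, the crown could encircle the triazolium and displace it from that face. Losing porphyrin shielding could easily outweigh gaining crown shielding, giving a net downfield change of half a ppm for exactly the intended motion.

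So the crown is most probably on the triazolium. I am fairly confident of that location and less sure of the particular folded geometry, but the sign of this one shift cannot justify a solvent screen.

I would keep THF-d₈ and book enough time for a ROESY of the deprotonated rotaxane, looking for contacts from the crown's ether protons to the triazolium proton and its neighboring methylenes. I would also record the crown-free thread in the same solvent. If the protonated rotaxane's methyl lies well upfield of the thread's, that would support a shielded starting state as the reason for the apparently backward shift.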